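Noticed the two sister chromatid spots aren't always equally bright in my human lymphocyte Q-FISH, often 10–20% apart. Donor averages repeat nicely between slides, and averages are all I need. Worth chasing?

No, a 10–20% difference between sisters is normal for Q-FISH. Their telomeres should be nearly the same length, but probe access, chromatin folding and focus vary from spot to spot. That noise averages out over many ends, as your agreement between slides shows.

Carry on averaging both sisters over about 15–20 metaphases per donor, with fixed, unsaturated exposures and a reference sample in each batch.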